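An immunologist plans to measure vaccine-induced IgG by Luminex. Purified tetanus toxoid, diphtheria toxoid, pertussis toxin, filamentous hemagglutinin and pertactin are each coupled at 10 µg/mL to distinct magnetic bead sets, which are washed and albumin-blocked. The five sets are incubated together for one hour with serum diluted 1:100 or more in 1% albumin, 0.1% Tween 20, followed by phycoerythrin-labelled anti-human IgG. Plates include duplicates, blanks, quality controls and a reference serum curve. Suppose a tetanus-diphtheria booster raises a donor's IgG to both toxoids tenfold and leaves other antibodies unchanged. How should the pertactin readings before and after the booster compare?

The instrument identifies each bead by its internal dyes and measures the phycoerythrin on that bead, so the pertactin signal reflects IgG bound to pertactin. A tetanus-diphtheria booster contains no pertactin, and this donor's antibodies to it have not changed.

Could the extra antitoxoid IgG interfere because the beads share a well? It would have to bind the pertactin beads or exhaust a shared reagent. Pertactin is unrelated to either toxoid, so the sets capture different antibodies and do not compete for them. The antigens are purified and coupled separately, and the beads washed, leaving little opportunity for toxoid to reach the wrong set. Antitoxoid antibodies remain a small fraction of total IgG even after boosting, so nonspecific binding should barely move, particularly with diluted serum, albumin and Tween. The detection antibody is normally supplied in excess.

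The pertactin readings should therefore be **the same before and after the booster, within ordinary assay variation**, while both antitoxoid concentrations rise about tenfold when read within the range of the reference curve.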